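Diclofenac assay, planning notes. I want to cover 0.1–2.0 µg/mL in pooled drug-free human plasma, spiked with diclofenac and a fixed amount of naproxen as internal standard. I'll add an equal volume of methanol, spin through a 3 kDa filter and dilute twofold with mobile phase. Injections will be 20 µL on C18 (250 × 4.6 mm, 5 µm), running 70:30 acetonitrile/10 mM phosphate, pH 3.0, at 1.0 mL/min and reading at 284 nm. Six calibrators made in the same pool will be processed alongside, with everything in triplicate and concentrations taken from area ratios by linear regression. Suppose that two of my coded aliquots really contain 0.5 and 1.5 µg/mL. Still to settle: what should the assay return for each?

Methanol loosens drug binding to albumin, the filter removes protein, and calibrators undergo the same losses and fourfold dilution as the samples. Small UV-absorbing plasma components will pass the filter, but most are polar and should elute near the solvent front, ahead of naproxen and diclofenac. Any that did overlap would be the same in every tube, since everything comes from one pool. A constant addition under diclofenac goes into the intercept, and one under naproxen rescales all ratios equally, so calibration absorbs both.

The aliquots should return about 0.5 and 1.5 µg/mL, within ordinary replicate scatter. Read these directly from the plasma calibration line, with no further correction for dilution or recovery.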